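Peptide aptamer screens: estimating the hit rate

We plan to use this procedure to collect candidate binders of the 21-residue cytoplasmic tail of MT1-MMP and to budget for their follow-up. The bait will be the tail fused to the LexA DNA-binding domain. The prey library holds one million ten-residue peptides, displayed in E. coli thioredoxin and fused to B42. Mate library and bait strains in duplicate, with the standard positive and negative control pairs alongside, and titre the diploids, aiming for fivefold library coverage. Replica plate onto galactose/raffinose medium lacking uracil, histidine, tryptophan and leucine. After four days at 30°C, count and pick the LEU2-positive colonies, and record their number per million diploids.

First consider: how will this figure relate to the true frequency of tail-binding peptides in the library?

Your plates report growth without leucine, which any route to sufficient LEU2 expression will provide. Besides tail binders, these include yeast mutations or rearrangements that activate the reporter, bait variants that activate transcription, and aptamers that bind LexA or otherwise stimulate the promoter. Even a library with no tail binders would therefore be expected to give colonies. The standard control pairs show that selection works, but do not measure rare events among five million diploids carrying your bait.

This background matters because real binders are also rare. As rough planning estimates, an unselected aptamer library might yield one to ten detectable binders per million, perhaps fewer for a short, flexible tail. Background of only one in 100,000 cells would equal or exceed that, and one in 10,000 would give 500 colonies. Such rates are plausible with a single sensitive reporter, especially as cells multiply before replica plating. Duplicate matings would reproduce the background too.

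Errors also run the other way, since weak or poorly expressed binders will be missed. Fivefold coverage samples about 99% of an evenly represented library, but does not correct this insensitivity, and there is no reason for the losses to balance the false hits.

Expect your figure to overstate the frequency of confirmable tail binders substantially, quite possibly tenfold or more, with most colonies failing follow-up. Record it as the primary hit rate and use it to budget triage only. Mate the bait with an empty-scaffold strain at comparable scale to estimate peptide-independent background. Test picks for galactose-dependent growth and a second reporter such as lacZ, then recover the plasmids and retest them in fresh yeast against the tail, LexA alone and an unrelated bait. Multiply the primary rate by the confirmed fraction, and sequence to collapse repeats. Plan provisionally for tens to hundreds of picks yielding a handful of distinct binders, possibly none.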